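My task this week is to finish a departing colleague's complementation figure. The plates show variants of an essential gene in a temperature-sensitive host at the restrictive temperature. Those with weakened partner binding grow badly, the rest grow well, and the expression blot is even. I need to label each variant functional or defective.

Those labels assume that the warm host is a null. Yet its inactive protein could remain and win the partner away from weak binders, which an even blot cannot rule out. I will shuffle the same constructs into a deletion strain, verify that only the variant protein remains, and assign labels from growth at the original assay temperature. The good growers go in too, because a protein that forms multimers can borrow help from resident subunits. These effects are not found consistently, so I will put both hosts side by side to see what applies here.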